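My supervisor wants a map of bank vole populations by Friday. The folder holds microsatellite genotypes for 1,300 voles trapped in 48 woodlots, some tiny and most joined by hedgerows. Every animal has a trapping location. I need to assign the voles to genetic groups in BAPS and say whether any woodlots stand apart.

Any grouping of woodlots is also a grouping of voles, so their log marginal likelihoods compare directly, given the same animals, loci and model. I will cluster woodlots first and treat their best score as the minimum acceptable. Individual runs can agree yet fall short, because maximum K also limits how finely the search starts, hiding small, faintly distinct groups. I will raise that maximum through the hundreds, or start from the woodlot partition if possible, until the individual score equals or passes that mark and stops climbing.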